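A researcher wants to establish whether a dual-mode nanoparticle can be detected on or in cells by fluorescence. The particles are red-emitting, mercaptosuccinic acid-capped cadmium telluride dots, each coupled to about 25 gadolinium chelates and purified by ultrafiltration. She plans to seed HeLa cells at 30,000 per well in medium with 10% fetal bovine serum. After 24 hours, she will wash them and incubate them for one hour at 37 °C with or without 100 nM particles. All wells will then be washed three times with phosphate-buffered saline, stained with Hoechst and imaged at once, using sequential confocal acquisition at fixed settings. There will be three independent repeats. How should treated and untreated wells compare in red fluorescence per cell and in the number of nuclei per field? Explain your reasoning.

Cadmium telluride dots are bright emitters, and carboxyl-coated particles can adsorb to cells and enter endosomes within an hour at 37 °C. Washing removes free particles, while sequential acquisition limits Hoechst bleed-through. The metals could lower nuclear counts only by killing and detaching cells before imaging. That is unlikely here, because the gadolinium is chelated, ultrafiltration removes free ions, and injury from cadmium leaching at this dose generally takes many hours or longer.

Treated wells should therefore show clearly higher red fluorescence per cell, probably as surface or internal puncta, against faint autofluorescence in untreated wells. The number of nuclei per field should be about the same in both.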